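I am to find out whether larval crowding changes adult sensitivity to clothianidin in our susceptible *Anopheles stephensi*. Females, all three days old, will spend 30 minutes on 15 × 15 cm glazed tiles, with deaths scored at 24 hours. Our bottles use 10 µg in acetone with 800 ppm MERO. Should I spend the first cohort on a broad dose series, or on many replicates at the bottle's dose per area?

The obvious objection is that crowding delays emergence and confounds age, but every female will be tested at three days old.

What bothers me more is borrowing a dose from another test format when it only works with a helper ingredient. Such a dose describes the compound, the helper and the format together. Converting by area preserves the mass laid down, with no guarantee that it preserves the effect.

Here the helper is MERO, and insecticides that need it are about 10 to 200 times less potent on tiles than in bottles. I couldn't have deduced that, since those in plain acetone transfer fairly well, and nobody knows the reason. Our bottle dose comes to 0.357 mg/m², which at 800 ppm should kill almost nothing on a tile. Both rearing groups would survive, and I might report that crowding makes no difference.

So the first cohort goes on the series, and MERO has to be settled before it. Clothianidin's tile LC50 is around 50 mg/m² at 800 ppm but near 1 mg/m² at 2000 ppm, a far larger shift than in bottles. Those figures are thinly supported, so I'll use them only to choose a range.

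I'll confirm that both rearing groups tolerate 2000 ppm MERO alone, then keep that diluent throughout. Each tile gets 1.125 ml and an hour to dry, with fivefold steps from 500 down to about 0.006 mg/m². Once I find the transition, I'll add doses around it and compare the groups there, on independently coated batches.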